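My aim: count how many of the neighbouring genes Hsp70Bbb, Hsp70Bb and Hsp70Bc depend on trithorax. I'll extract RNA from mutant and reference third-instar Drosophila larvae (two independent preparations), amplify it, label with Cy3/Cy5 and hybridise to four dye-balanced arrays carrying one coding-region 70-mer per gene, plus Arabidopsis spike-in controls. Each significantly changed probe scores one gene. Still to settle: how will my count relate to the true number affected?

Your scoring rule assumes that each probe reports only its own gene, and that depends on how different the sequences are. Hsp70Bbb, Hsp70Bb and Hsp70Bc are recent duplicates with almost identical coding regions, at roughly 99% identity. A 70-mer will typically match all three perfectly or differ by a base or two, whereas reliable discrimination needs many mismatches, roughly ten or more. Hsp70Ba, Hsp70Aa and Hsp70Ab are also similar enough to contribute. Each spot will therefore report essentially the same pool of Hsp70 RNA.

This is large enough to determine your result. If just one well-expressed copy falls sharply in the mutant, all three probes can fall together and you will score three genes. If that copy contributes little, its change will be diluted by the others and you may score none. For example, complete loss of one of six equally expressed copies lowers the pool by only about 17%. Dye balancing and Arabidopsis spike-ins cannot reveal this, and close agreement among the three spots will look misleadingly like co-regulation of neighbours.

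Expect a count of either three or zero, with one or two arising mainly from noise around the significance threshold. A count of three is one observation repeated three times. It overcounts unless all three really respond, which is possible given their similar promoters, but the array cannot establish it. It is even compatible with a change confined to Hsp70 copies outside your trio. Report it as a change in Hsp70 family expression, with the number of genes unresolved. To obtain a real count, align the copies in your actual stocks, confirm that both carry the same copies, and target distinguishing UTR sequences or nucleotide variants by validated copy-specific RT-qPCR or amplicon sequencing. Any copies that remain indistinguishable must be scored as a group or individually tagged.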